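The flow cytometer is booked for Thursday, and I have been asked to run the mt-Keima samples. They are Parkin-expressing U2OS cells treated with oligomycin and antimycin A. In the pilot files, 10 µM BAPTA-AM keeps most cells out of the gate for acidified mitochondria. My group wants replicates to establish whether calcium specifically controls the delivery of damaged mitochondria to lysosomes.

Keima reaches lysosomes through ordinary autophagy machinery, which this much chelator can inhibit. An empty gate could therefore reflect a general stoppage.

Before collecting replicates, I'll treat sister wells with vehicle or 2.5, 5 or 10 µM, with and without the mitochondrial drugs. Each gets a partner receiving two hours of 200 nM bafilomycin A1. The bafilomycin-dependent gain in normalized LC3-II on a blot gives me flux. Only doses preserving the vehicle's gain go to the cytometer. Although 5 µM is reasonable for Parkin-expressing RPE1, I can't assume it suits U2OS.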